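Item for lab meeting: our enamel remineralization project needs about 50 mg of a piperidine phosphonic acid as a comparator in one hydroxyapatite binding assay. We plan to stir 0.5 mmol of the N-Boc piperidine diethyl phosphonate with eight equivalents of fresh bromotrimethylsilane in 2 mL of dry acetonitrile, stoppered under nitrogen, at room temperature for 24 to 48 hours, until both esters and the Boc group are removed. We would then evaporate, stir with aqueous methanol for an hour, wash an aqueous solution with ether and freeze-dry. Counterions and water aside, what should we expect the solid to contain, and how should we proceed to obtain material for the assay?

Your eight equivalents of bromotrimethylsilane comfortably cover the three needed for two esters and the Boc group, and an hour in aqueous methanol is ample to hydrolyse the silyl esters. The silicon residues and tert-butyl bromide or isobutene will leave on evaporation or in the ether. Any tert-butylacetamide formed from the solvent is neutral and should have little affinity for hydroxyapatite.

The ethyl groups need more thought. They become 1 mmol of bromoethane, which the stopper retains at roughly 0.4 M while the nitrogen is being unmasked. Using a rough rate constant of 0.0001 per molar per second, a free piperidine would be alkylated within hours. Most of yours should be protected as the silyl carbamate or by protonation, but fresh reagent in dry solvent does not guarantee a full equivalent of HBr. Even 1% free amine could give several percent ethylation over 48 hours. That free fraction is a guess, so the actual amount could be trivial or substantial.

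Any N-ethyl product would also be a water-soluble, involatile aminophosphonic acid. It would pass through the ether wash and freeze-drying with your compound, then bind hydroxyapatite alongside it. Disappearance of the ester and Boc signals would not establish purity, and separating the two acids would be awkward.

You should therefore expect the desired acid with a real risk of N-ethyl contamination, which is easier to prevent than remove. I would take off the Boc group first with HCl in dioxane, dry the salt thoroughly, and run the bromotrimethylsilane step without added base, so that the nitrogen is protonated before any bromoethane forms. After your usual workup, take a quantitative proton NMR spectrum in D2O to exclude N-ethyl signals and establish content for the assay. Your scale gives at least about 80 mg in theory, so 50 mg remains realistic.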